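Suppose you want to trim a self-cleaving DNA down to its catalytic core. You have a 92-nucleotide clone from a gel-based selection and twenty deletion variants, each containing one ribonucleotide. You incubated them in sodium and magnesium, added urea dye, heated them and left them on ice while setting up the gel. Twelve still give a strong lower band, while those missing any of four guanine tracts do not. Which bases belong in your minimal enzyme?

Most of us would keep whatever the lower band requires, but that assumes the band contains cut DNA. With reaction salt still present, guanine-rich strands can refold within minutes of cooling, probably into quadruplexes. These survive urea and run ahead of their true length. Your deletion map may therefore describe a fold with no activity at all. We don't know how common that is, and real catalysts can have guanine tracts too, so test the parent first.

Elute its lower band, heat it without salt and rerun it immediately beside markers. Does it climb back to full length? Then it was intact. Also put different labels on either side of the ribonucleotide. Cleavage sends them into separate bands, while folding keeps them together.

If the parent really cuts, repeat the deletions. Stop with twice as much EDTA as magnesium, precipitate with ethanol, and wash with 70% ethanol. Redissolve in 7 M urea and EDTA without added salt, give it five minutes at 90 °C, and go straight from block to well. Choose your core from that gel.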